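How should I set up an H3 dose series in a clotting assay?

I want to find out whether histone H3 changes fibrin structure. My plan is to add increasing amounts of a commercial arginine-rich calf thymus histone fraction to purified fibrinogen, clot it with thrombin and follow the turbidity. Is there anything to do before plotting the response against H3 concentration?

Check the powder first. Tryptic LC-MS/MS shows one such product, type VIII-S, to be mostly H4 and H2 variants. H3 ranks low, either because little is there or perhaps because its short peptides get missed. Both possibilities leave you with a mixture, so calling it all H3 inflates the dose.

Compare your lot with known amounts of purified core histones on 15% SDS-PAGE, immunoblot for H3 if bands overlap, and confirm identities by LC-MS/MS. If it is mixed, start by plotting mg/L of mixed core histones. Attribute nothing to H3 until you have tested pure H3 alongside.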